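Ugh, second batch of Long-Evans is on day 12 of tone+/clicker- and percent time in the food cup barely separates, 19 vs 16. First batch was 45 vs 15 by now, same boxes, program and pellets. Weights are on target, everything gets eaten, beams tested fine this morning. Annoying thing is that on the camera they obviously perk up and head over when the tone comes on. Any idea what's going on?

My bet is that they've learned it, but this batch shows it in a way percent time misses. Some rats enter and wait, some make brief visits, and others just arrive sooner, so identically trained cohorts can discriminate on different measures. Tones can also evoke a lot of head jerking and hovering.

The quickest check is to plot entries and first-entry latency for each rat, tone against clicker. If neither separates, score one session of video, ideally muted so you're blind to the cue. Record time within a head's length of the cup before and during each cue, and compare it with the beam record. In order of likelihood, you'll see one of these:

- They hover, chew the rim or dip in briefly, mainly during the tone. The discrimination is fine, but anything outside the beam needs video scoring.
- Their heads are in, but nothing registers. A beam can pass a finger test yet miss a shallow nose, especially if these rats are smaller. Look for pellets collected with no logged entry, split the data by box, and reposition the beam or cup.
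- They head over at onset but only enter just before the pellet. Averaging over the whole cue dilutes this, so plot one or two second bins and analyze the last half, stopping before delivery.
- They head over for the clicker too. That would be real generalization, perhaps because it sounds like the dispenser, though your first batch makes it less likely. Give them another four to six sessions, then try white noise as the CS- if needed.

Report entries, time and latency for both batches. For a supplementary score that accommodates different styles, z-score each measure across all of a rat's trials and take that rat's first principal component, signed so higher means more approach. Check it against the raw curves.

If only the video separates the cues, add approach as a measure, report the change, and rescore the first batch if you have footage. If it's ambiguous, add two to four unrewarded tones to a session and look at cup time just after the pellet was due, against the same period after the clicker.

I wouldn't restrict food further, since they're at weight and eating everything. Before your next session, put an infrared cue LED in the camera's view to make aligning video and beam records easy.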